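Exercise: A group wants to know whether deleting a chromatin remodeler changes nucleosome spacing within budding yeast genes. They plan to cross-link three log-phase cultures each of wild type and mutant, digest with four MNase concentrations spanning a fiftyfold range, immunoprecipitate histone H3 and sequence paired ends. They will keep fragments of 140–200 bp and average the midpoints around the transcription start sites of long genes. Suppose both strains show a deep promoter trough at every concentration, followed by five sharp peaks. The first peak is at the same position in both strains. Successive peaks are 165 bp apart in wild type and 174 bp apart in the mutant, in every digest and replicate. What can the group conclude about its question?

The first peak occupies the same position in both strains, and each later interval is 9 bp longer in the mutant. The displacement therefore accumulates to about 36 bp at the fifth nucleosome. A shift of the whole array, or an error in the annotated start sites, would move all the peaks together and could not produce this progression.

The extent of digestion is the obvious concern. Light MNase treatment favors accessible nucleosomes, while heavy treatment trims their ends and destroys the fragile ones. A single concentration could thus catch the two strains at different stages and create an apparent difference. Here the concentrations span fiftyfold, and both spacings stay constant throughout. Still more extreme digestion would eventually ruin the profiles, but the measurements sit on a broad plateau, and the strains never converge within it.

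The 140–200 bp selection excludes smaller particles and closely packed pairs, so it could alter peak heights. Yet it comfortably includes ordinary nucleosomes, and roughly symmetric trimming leaves midpoints in place. Any serious selection bias should also change as digestion moves fragments into and out of that range, which did not happen. The H3 immunoprecipitation makes it unlikely that other bound proteins account for the peaks, and cross-linking limits sliding during preparation.

Averaging can hide differences among genes and cells, but five sharp peaks in both strains show that the mutant retains well-phased arrays. Its spacing is not being read from a fading, ambiguous signal. Using long genes keeps gene ends from intruding, and agreement across three cultures per strain argues against a chance preparation effect.

The group can conclude that deleting the remodeler increases average nucleosome spacing over the first five nucleosomes of these long genes by about 9 bp, from 165 to 174 bp, without moving the first nucleosome. I am highly confident in that reading, and it needs no further control to answer the question posed. The claim should be worded as an effect of the deletion, since these data do not establish whether the remodeler sets spacing directly or acts through transcription or other remodelers.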